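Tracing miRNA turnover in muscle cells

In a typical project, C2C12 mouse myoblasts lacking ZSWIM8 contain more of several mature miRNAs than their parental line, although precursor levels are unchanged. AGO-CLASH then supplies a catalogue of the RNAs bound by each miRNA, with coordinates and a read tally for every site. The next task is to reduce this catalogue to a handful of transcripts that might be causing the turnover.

A chimera shows that two RNAs met in AGO. The number of chimeras says little about whether that meeting destroys the miRNA, because plentiful or readily ligated targets score well regardless. Mammalian triggers may therefore lie far down the tally. They are better recognized by the extensive 3′ pairing that alters AGO's conformation.

Selection has three stages. The first examines architecture. Lengthen each UTR or noncoding peak by roughly 10 nucleotides on its upstream side and model the duplex. A passing site has a flawless seed match, no stretch of eight or more mismatches following it, and at least six successive base pairs within the 13 nucleotides that end the miRNA. The second examines conservation, requiring positive vertebrate phyloP separately for the seed match and the 3′-pairing segment. The third orders the survivors by minimum free energy, calculated against the miRNA's 3′ region in isolation. About three of the most stable go forward to experiments.

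Unconserved or weakly paired triggers will be missed, and findings are not consistent across laboratories. Check where known triggers fall in your own ranking, remembering that the criteria were modeled on them.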